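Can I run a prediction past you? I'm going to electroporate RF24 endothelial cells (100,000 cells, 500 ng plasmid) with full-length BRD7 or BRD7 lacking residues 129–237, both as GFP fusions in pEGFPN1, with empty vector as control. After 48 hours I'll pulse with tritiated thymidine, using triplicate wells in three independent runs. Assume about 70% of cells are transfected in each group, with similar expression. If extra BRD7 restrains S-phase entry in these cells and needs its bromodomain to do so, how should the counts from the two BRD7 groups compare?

Thymidine is incorporated by cells making DNA during the pulse, so counts roughly track how many cells in the well are in S phase. The 30% that are untransfected will carry on regardless, diluting any effect. Deleting residues 129–237 removes the bromodomain, so on your hypothesis that protein should lose its ability to hold cells back.

I do wonder about GFP, which adds about 27 kDa. But both constructs carry it at the C-terminus, far along the sequence from the bromodomain, with similar expression, and the empty vector makes GFP too. To mislead you, the tag would have to disable BRD7 or affect just one version, and nothing here suggests either.

So full-length BRD7 should give clearly lower counts than the deletion mutant, which should sit near empty vector. As a rough illustration, if BRD7 halves S-phase entry in transfected cells, you would get 0.3 + (0.7 × 0.5), or about 65% of control, against about 100% for the mutant. Even complete arrest would leave up to about 30%.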